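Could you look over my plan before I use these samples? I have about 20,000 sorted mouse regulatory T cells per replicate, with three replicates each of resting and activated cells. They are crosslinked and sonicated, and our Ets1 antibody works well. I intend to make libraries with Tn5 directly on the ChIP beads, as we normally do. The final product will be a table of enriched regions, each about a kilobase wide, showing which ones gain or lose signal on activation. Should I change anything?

Keep your on-bead Tn5 protocol, and apply it identically to all six samples. With so few cells, preserving material matters most, and tagmentation spares you several steps in which DNA is lost.

The time to avoid it is when sites will be located from strand-specific 5′ ends. Sonicated fragments span the crosslink, so forward reads start left of the protein and reverse reads start right of it. Tagmentation puts ends from both strands on both sides and can favor longer fragments, which gives worse positions than ligating adapters to the sonicated ends. Your table, however, counts fragments in regions about a kilobase wide. Nothing in it depends on which side of the protein a read begins, so you can proceed as usual.

1. Match cell numbers and sonication across samples, and set aside some input chromatin from each condition.
2. Immunoprecipitate and wash, handling resting and activated samples together in each batch.
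3. Tagment on the beads with the same enzyme lot, amount, temperature and time throughout.
4. Wash, elute, reverse the crosslinks and purify. Index with as few PCR cycles as give enough library, and prepare tagmented input libraries too.
5. Sequence paired-end, align the reads and remove duplicates. Check that library complexity and insert sizes are similar between conditions.
6. Call enriched regions from fragment coverage against input, and merge the reproducible ones into a common set.
7. Count fragments per region in each sample, normalize, and test for differences using your three replicates.

Tn5 has sequence preferences that affect apparent occupancy, so be cautious about ranking one locus against another. Your comparison is of the same locus in two conditions, where that preference is largely shared. Report the regions and their changes as you planned.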